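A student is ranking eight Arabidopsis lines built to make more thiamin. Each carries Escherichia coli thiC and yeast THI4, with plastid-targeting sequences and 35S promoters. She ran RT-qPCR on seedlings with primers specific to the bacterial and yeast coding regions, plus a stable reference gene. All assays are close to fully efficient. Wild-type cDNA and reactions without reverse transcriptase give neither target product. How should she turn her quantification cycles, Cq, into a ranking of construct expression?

Begin with the molecules that a primer pair can copy. If a sample contains T transgenic transcripts and N native transcripts recognized by that pair, the starting template is S = T + N.

When Arabidopsis receives extra copies of its own THIC and THI1, coding-region primers count both terms. N apparently falls as the pathway is boosted, even for THI1, which has no riboswitch. S can then remain near wild type for both genes while free thiamin climbs more than tenfold. Such lines must be judged by transgene-specific assays and individually measured vitamers.

Here the targets are bacterial and yeast sequences, and the wild-type reactions are blank. Thus N = 0 and S = T, whatever the plant's own genes do. Ordinary relative quantification applies, and it follows in five steps.

1. The product doubles each cycle, so it reaches the detection threshold K when T × 2^Cq = K. Therefore T = K × 2^(−Cq).
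2. The reference transcript R obeys the same relation with its own threshold. Dividing cancels differences in cDNA input, leaving T/R proportional to 2^(−ΔCq), where ΔCq = Cq(target) − Cq(reference).
3. Choose a line with weak but reliable expression as the calibrator. Wild type cannot serve, because it has no target signal.
4. Dividing by the calibrator cancels the threshold constants. Relative expression is 2^(−ΔΔCq), where ΔΔCq = ΔCq(line) − ΔCq(calibrator). A ΔΔCq of −3 would mean eight times the calibrator's expression.
5. Average biological replicates and calculate their uncertainty on the ΔCq scale before converting. Rank each gene separately, because the constants differ between assays.

The student can use her existing data without designing more primers. A low value means low expression of that transgene, and the ranking answers her question directly.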